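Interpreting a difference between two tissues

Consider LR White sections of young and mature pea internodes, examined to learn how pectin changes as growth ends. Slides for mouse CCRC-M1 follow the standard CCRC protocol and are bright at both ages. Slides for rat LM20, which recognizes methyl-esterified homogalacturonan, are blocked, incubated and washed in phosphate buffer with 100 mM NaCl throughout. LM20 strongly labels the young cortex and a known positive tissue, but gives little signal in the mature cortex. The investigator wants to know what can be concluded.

The usual approach is to read weak labeling beside a bright positive control as a shortage of accessible epitope. Its weak point is the assumption that the buffer suits the antibody. That can fail when LM or JIM antibodies are carried through the 500 mM NaCl used for the CCRC series, where their binding may become faint or erratic however good the CCRC slides look. Here LM20 remained at 100 mM throughout, and its own positive control is bright. The ordinary reading therefore stands, and a comparison of salt concentrations is unnecessary.

Proceed as for any comparison of labeling.

1. Confirm that both ages were fixed, embedded and sectioned alike, and received the same antibody lots, dilutions and incubation times.
2. Inspect a no-primary section of each age. Walls can become more autofluorescent as they mature, so each age needs its own background estimate.
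3. Photograph all LM20 sections with identical settings, chosen so that the young cortex does not saturate the detector.
4. Outline equivalent cortical walls, measure their mean intensity and subtract the corresponding background.
5. Average the sections from each plant, and compare ages using independent plants as replicates. Compare LM20 only with LM20, because different antibodies do not share a brightness scale.
6. Report the difference together with the controls and the buffer used for each antibody.

If the pattern holds across plants, the mature cortex has fewer accessible LM20 epitopes. The wording of this conclusion matters most. Homogalacturonan that has lost its methyl esters can remain abundant while escaping detection by LM20, and other wall components may mask epitopes that are present. Labeling adjacent sections with LM19, which prefers unesterified homogalacturonan, in the same buffer as LM20 is a useful next step. The LM20 images alone do not show that the mature tissue contains less pectin.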